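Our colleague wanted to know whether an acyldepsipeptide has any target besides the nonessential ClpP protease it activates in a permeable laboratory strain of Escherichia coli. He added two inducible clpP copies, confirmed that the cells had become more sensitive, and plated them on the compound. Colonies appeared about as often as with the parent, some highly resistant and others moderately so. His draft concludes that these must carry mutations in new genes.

That conclusion does not follow, because one mutated copy can be enough. ClpP is an oligomer, and ordinary assembly-defective subunits can trap normal ones in inactive complexes, leaving the resistance frequency unchanged. The drug may also induce the native copy until it swamps the others. Native mutations would then give high resistance, and mutations in added copies moderate resistance. He should compare ClpP levels in both strains, with and without inducer and drug, then sequence each copy and promoter separately in both classes. Only isolates with every copy intact justify searching elsewhere.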